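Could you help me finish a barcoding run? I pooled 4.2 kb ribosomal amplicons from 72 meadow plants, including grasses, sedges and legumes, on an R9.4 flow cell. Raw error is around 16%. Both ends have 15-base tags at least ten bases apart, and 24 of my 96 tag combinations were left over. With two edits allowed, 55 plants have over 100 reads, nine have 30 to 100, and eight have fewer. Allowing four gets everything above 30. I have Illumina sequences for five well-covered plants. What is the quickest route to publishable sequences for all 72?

Keep the two-edit assignments, and expect to rerun a few plants. Four edits can bring in enough reads from other specimens to make average consensus error about ten times worse. Your tag spacing protects only tags that are correctly located and lightly damaged. At your error rate some are heavily damaged, indels erode the spacing, and the search may settle on neighbouring sequence. Polishing will not reliably undo that.

Here is the order I would work in.

1. Confirm that both tags must match within two edits, and that primer tolerance has its own setting. Apply quality and length filters, then count again.
2. Carry forward plants with at least 30 reads. Try three edits only for those with fewer.
3. Resequence whatever remains short, loading enough to leave 100 or more filtered reads each. Ten reads may name a species while still leaving errors in its sequence.
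4. Use your 24 spare combinations as a check. Demultiplex at one, two, three and four edits, and calculate the share of assigned reads landing in them. Stay below any jump. My suggested limits have a narrow evidence base, so this is worth doing.
5. Search each plant's reads against a local library. Legume reads in a sedge suggest crossover. Fungal reads probably came from the tissue and need removing separately.
6. Draft and polish the consensuses. Compare your five with Illumina, with and without indels, expecting roughly four to eight errors per amplicon. If a well-covered sequence shifts under looser matching, favour the strict version.
7. From those five, draw repeated random sets of 20, 30, 60 and 100 reads, and more where possible. Build a consensus from each and plot its error against depth. If the curve is still dropping where your nine middling plants sit, add them to the rerun.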